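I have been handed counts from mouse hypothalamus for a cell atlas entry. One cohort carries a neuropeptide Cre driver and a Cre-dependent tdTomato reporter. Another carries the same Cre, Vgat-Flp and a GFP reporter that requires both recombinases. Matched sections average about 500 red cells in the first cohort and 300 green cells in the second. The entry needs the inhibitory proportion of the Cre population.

Writing "60% inhibitory, with 200 other cells" would treat the green cells as members of the red population, which nobody has shown. With a different genotype and reporter, the intersection could label cells that the parent count never included, inflating the proportion and shrinking the remainder.

I will run Vgat in situ hybridisation on the tdTomato cohort. For each mouse, I will divide the cells positive for both tdTomato and Vgat by all tdTomato-positive cells. Meanwhile, the entry gets two separate counts with genotypes, spreads and sample sizes, and no proportion or remainder.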